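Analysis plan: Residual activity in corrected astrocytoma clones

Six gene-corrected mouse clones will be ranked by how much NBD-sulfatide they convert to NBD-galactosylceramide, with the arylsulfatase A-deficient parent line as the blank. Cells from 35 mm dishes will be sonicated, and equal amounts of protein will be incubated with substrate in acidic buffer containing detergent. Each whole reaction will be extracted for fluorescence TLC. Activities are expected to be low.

The cells are broken open before they meet the substrate, so the standard assay is appropriate. With intact cultures, anionic sulfatide loads poorly from albumin and benefits from cationic FuGENE HD, and its exported products must be sought in the chase medium. Here there is no plasma membrane to cross, and every product stays in the extracted tube. We will disperse the substrate in detergent as usual, confirm that product rises linearly with time and protein, and subtract the blank. Clones will be ranked by product formed per hour per milligram of protein.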